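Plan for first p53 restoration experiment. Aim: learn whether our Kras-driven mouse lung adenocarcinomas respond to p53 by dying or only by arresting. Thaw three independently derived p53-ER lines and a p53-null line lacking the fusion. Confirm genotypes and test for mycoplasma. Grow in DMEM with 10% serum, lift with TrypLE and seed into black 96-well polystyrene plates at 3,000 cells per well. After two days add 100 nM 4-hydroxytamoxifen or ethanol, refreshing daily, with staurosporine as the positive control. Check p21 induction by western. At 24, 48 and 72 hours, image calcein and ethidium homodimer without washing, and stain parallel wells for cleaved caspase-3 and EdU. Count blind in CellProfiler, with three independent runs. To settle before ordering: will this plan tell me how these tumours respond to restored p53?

Let's start with what these assays need from the cells. Imaging live and dead stains works best on a flat, attached monolayer, which mouse lung adenocarcinoma lines generally provide. Dying cells may detach, but imaging without washing keeps them in the well, and ethidium will catch membrane rupture even if death bypasses caspase-3. Estrogens in serum are little threat, since the usual ER fusion is engineered to ignore them. The null line covers tamoxifen toxicity, and p21 shows that the switch works.

Next we need room for growth. Controls will spend five days in the plate. At a rough doubling time of one day, 3,000 cells become nearly 100,000, whereas a well holds roughly 30,000 to 50,000. Crowded controls could lose EdU incorporation or start dying, blurring both comparisons.

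The larger issue is whether a monolayer can stand in for a tumour. The choice between arrest and death depends on how much survival signalling opposes p53. Here we supply rigid attachment, abundant glucose and serum growth factors, to cells already selected for thriving on plastic. In the lung, they face different matrix contacts, patchy oxygen and immune cells that can kill arrested cells. Response may also vary with tumour grade, and cell lines tend to represent advanced disease. We could therefore see clean arrest in all three lines while the corresponding tumours would lose cells. Staurosporine cannot settle this, because it only shows that the cells can die and that we can detect it.

I am fairly confident the plan will describe these lines in culture, but it risks misleading us about the tumours, especially if we see only arrest. I would make two changes. First, pilot the seeding density so controls stay subconfluent through the final reading. Second, before drawing a conclusion about tumours, restore p53 in established lung tumours or orthotopic grafts in immunocompetent mice, comparing cell death, proliferation and burden with vehicle controls at early and later times.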